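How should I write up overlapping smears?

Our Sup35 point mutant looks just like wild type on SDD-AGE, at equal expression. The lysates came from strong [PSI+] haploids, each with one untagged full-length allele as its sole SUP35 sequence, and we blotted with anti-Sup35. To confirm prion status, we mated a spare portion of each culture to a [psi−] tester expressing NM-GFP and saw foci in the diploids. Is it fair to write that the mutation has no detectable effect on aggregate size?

An SDD-AGE smear reflects every form of Sup35 that was present in the cells you lysed. That is why a co-expressed tagged NM fragment can hide a mutation's size effect, even when expressed modestly and carrying the same mutation. In your experiment, NM-GFP was confined to the tester and the diploids. The haploids on the gel never contained it, so your sentence is fair.

I would prepare the result in the usual way.

1. Show both haploids on the same gel, with lane profiles from independent cultures and the blot demonstrating equal expression.

2. Write that the mutation caused no detectable change in the size of SDS-resistant aggregates, and name the prion variant and strain background. Make clear in the methods that mating used a separate portion of each culture.

3. Support the null result with an independent assay, because a broad smear has limited resolution. Treat the same haploids with 3 mM guanidine hydrochloride for roughly 12 hours to lower seed numbers without curing them. Remove the drug and count seeds as they recover. The recovery rate can reveal a defect that steady-state counts miss.

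4. Compare soluble Sup35 as well. Heat equal aliquots in SDS at 53°C and 100°C, then divide the first signal entering a polyacrylamide gel by the second.

5. Read the results together. If recovery and solubility also match, you have no evidence of impaired fragmentation. If recovery lags and the soluble pool grows, check that conversion is unchanged and consider a weakened Hsp104 allele to bring out a subtle defect.

There is no reason to rebuild the strains for the size comparison or to qualify it with a remark about GFP. You measured the mutation's own effect.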